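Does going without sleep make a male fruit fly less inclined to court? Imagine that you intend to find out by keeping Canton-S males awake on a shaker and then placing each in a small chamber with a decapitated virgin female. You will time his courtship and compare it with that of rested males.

Most people shake from lights-off to lights-on, ZT12-ZT0, but that leaves morning courtship roughly intact and invites the false conclusion that sleep is irrelevant. The same twelve hours placed at ZT16-ZT4 reduce courtship, and sixteen hours cut it severely. For a strong deficit, then, shake from ZT12 to ZT4 at 15 seconds per minute. Control for the amount of shaking with males given 30 seconds per minute from ZT20 to ZT4, which matches both the total and the finish. Test both groups alongside undisturbed males half an hour later.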